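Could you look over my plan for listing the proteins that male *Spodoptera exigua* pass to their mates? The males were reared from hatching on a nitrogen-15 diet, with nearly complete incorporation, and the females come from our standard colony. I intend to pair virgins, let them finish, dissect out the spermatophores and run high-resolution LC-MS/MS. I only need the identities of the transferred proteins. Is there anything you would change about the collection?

A spermatophore taken from a female has formed among her secretions, and ordinarily a peptide's spectrum does not reveal which sex made it. When that is the obstacle, you can remove the female five minutes into copulation and let the *S. exigua* male complete his spermatophore outside her. Your males, however, carry nitrogen-15 and your females do not. His peptides will differ from hers in mass, even for proteins that both make, so go ahead and dissect as planned.

1. Set aside reproductive tracts from virgin labelled males and virgin colony females. They will show what heavy and light signals look like in your hands.
2. Pair virgins during the dark period and let them uncouple naturally.
3. Dissect each female straight away, since transferred proteins can be broken down within hours. Lift out the spermatophore with clean forceps, rinse it briefly in cold saline and reject it if ruptured.
4. Snap-freeze each specimen after the same short interval, and prepare several independent pools.
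5. Extract with protease inhibitors, remove the inhibitors during cleanup, digest with trypsin and acquire your spectra.
6. Search for both nitrogen-14 and nitrogen-15 forms, with the usual false discovery control. Include semi-tryptic peptides, because some proteins may already have been cut.
7. Put the virgin female sample through the same search to check for false heavy matches.
8. List a protein as transferred when it has confidently identified heavy peptides. Keep those seen in both forms, and leave out those seen only in the light form.

The label tells you who made a protein, but not who cut it. Cleavage can occur even in spermatophores completed without the female, which implicates the male's own proteases, so do not credit fragments to her by default. For the list you want, interrupting the matings would add handling and pilot work to solve a problem that your label already solves.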